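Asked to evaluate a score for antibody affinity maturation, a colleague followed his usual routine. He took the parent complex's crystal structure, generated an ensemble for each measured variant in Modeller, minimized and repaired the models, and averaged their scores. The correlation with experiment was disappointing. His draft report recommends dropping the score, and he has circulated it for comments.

The recommendation is premature, because this work evaluates Modeller and the score jointly. Despite the close template and careful cleanup, defects common to an ensemble pass straight into its average and can hide much of a score's ability.

Please repeat the calculation on roughly twenty Rosetta models per variant, including the parent, and change nothing else. Bootstrap over variants to compare the two correlations. If the score recovers, validate it on fresh variants and adopt it with that builder. If it fails with both, your case for dropping it is much stronger.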